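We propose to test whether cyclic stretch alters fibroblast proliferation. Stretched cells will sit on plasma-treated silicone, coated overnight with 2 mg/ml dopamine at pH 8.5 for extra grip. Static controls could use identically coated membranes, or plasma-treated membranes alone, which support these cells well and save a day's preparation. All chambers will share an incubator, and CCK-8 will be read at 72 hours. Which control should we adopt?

Review: Temperature differences would ordinarily worry me, but the shared incubator largely deals with them. The second option, though, gives an attachment aid to just one arm. Anything cells rest on for days may influence their division as well as their grip, and the comparison cannot separate that influence from the intended treatment. Here a coating that held back growth would make stretch seem inhibitory, or conceal a true stimulation.

Polydopamine alone can do this on an already hospitable surface. Contact with it strengthens early attachment but slows division, so the signal begins above the uncoated level and drops beneath it over 24–72 hours. Cells are fewer, with no loss of activity per cell, and free polydopamine doesn't reproduce the effect. Its mechanism is unknown, and evidence from other groups is inconsistent.

Adopt the identically coated control, prepared in the same batch. Check the coating's own effect in a static pilot against uncoated membranes at 6, 24, 48 and 72 hours, using CCK-8 and DNA content. Then confirm any effect of stretch by EdU incorporation between the two coated arms.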